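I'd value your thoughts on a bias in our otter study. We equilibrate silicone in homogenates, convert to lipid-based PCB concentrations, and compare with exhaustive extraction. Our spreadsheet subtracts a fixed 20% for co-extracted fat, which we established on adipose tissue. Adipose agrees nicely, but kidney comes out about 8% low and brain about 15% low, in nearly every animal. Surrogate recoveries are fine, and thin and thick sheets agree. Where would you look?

I'd look first at the fixed 20%. Silicone tends to pick up less lipid from kidney than from fatty tissue, and less again from brain, even though brain is fattier than kidney. The reason isn't settled, but membrane lipids may enter it less readily than storage fat. You're probably subtracting a contribution that isn't all there. Corrections of about 13% for kidney and 6% for brain would close your gaps.

- Check the sheets' weight gains, since uptake needs measuring in your own species and can't be predicted from fat content. If this explains the whole bias, kidney should gain roughly 60% as much as adipose, and brain about a quarter. Without recorded weights, expose a few fresh sheets per tissue alongside blanks, then wipe, dry and weigh them on a microbalance.
- Replace the subtraction by dividing the uncorrected silicone concentration by (1 + fK), where f is grams of fat absorbed per gram of silicone and K is the congener's mass-based lipid/silicone partition coefficient. Use each sheet's own gain from now on, as animals vary. Your own tissue averages for f will do for old samples, flagged as estimates.
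- If the gains are similar across tissues, check the reference lipid determination. Nonpolar solvents miss membrane lipids, inflating lipid-normalised PCBs most in brain. Compare a few samples using chloroform and methanol or the Smedes method.

Your thickness and surrogate checks make incomplete equilibration and workup losses unlikely. Avoid tuning the correction to force agreement, though. Membrane lipids generally hold PCBs less well than storage fat, so correctly calculated brain values may end up above a total-lipid reference.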